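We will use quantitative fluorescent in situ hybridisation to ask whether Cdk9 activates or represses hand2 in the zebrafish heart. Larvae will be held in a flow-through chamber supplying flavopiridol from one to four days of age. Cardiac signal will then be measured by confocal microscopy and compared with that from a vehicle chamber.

Three days separate first exposure from imaging. In whole larvae, that is enough for polymerase II phospho-Ser2 to recover and gata4 to reverse direction despite renewed flavopiridol. Hearts under flow need their own check.

We will therefore quantify cardiac hand2 and phospho-Ser2 three hours into dosing and at the end, against age-matched vehicle larvae. Final staining alone is insufficient, as a transcript can rebound in inhibitor-treated cancer cells while phosphorylation stays low. Unless both changes persist, we will report the endpoint as a prolonged-exposure response and tentatively assign direction from the earliest verifiably inhibited hearts.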